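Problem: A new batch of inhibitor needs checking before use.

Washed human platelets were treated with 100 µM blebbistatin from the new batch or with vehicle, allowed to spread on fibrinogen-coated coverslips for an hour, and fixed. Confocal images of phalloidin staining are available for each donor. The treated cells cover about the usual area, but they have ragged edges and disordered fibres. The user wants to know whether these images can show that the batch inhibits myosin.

They can. Shape becomes a poor guide when inhibition is mild, at a few micromolar blebbistatin, because platelets can lose about half their force and still look normal. That case requires super-resolution measurements of packing within actin bundles, myosin clusters and vinculin adhesions. These cells received 100 µM, which should inhibit myosin almost completely and is far above the dose at which shape starts to change. Ordinary confocal morphology is sufficient.

Proceed as follows.

1. Verify that each donor's treated and control coverslips had the same solvent concentration and spreading time, and were stained and imaged together.

2. Code the files. Select isolated, adherent platelets by a rule set in advance, taking a few dozen per condition without favouring the most abnormal ones.

3. Segment the outlines with one procedure. Calculate circularity as 4π times area divided by perimeter squared. Ragged edges lower this value.

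4. Measure actin alignment within each cell, using the same orientation analysis for all images. Strong inhibition should reduce it.

5. Count actin nodules, the small bright foci in the phalloidin channel, using fixed size and intensity criteria. Expect more of them after treatment.

6. Record spread area, but do not use it to pass or fail the batch. Platelets spread to their usual size even at this concentration, so the normal area is no cause for concern.

7. Summarise each measurement by donor and compare treated with vehicle values in pairs.

Accept the batch as active if outlines are consistently less regular, alignment is lost and nodules increase. If the differences are inconsistent, check the dilution, look for precipitate, protect the solution from light, and repeat beside a batch known to work. Report the outcome as morphology consistent with strong myosin inhibition. There is no need to book STED or STORM time.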